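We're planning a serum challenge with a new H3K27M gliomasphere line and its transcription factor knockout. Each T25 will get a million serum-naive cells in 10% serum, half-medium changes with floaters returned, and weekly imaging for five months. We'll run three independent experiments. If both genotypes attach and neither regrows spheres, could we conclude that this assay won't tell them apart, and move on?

Many would worry about having too few cells to include rare resistant ones, but a million per flask is ample. Your conclusion does rest on something not appearing, which is unsafe if observation ends before slow responders show themselves. The drug Yoda1, for example, seems not to dehydrate red cells in culture medium if you wait minutes instead of hours. Similarly, a two-week serum assay misses control spheres that would be countable at weeks four to five.

Five months, though, is about four times that wait. Some lines never regrow spheres, and controls that stay negative so long make the readout uninformative. So yes, you could close those flasks and test the gene another way.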